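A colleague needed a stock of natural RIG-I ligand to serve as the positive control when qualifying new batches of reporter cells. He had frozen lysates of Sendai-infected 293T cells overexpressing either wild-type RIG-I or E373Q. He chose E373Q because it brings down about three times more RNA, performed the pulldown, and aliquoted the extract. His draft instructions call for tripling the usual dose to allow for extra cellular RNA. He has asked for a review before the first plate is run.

Most people would first raise the dose, just as he proposes, but that works only if the usual viral ligands are still present. E373Q cannot use hydrolysis to release host duplexes, and abundant ribosomal RNA apparently ties up the protein that would have captured viral RNA. His stock is likely to be essentially inactive, so healthy reporter batches could fail qualification.

He should remake the control from the wild-type lysate. Before discarding the existing aliquots, he can test both stocks on trusted reporter cells at 250 ng per well in a 24-well plate, with an irrelevant-protein pulldown as the blank. Serial dilutions of wild-type RNA will convert the blank-corrected signal into relative potency per nanogram. That potency, multiplied by the mutant-to-wild-type yield ratio per protein, must be near one to justify his dose correction. Expect much less, and record only an upper limit if the wells match the blank.

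The trapping explanation is inferred. Measuring viral RNA before and after pulldown, and mixing the stocks to detect inhibition, would help test it.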